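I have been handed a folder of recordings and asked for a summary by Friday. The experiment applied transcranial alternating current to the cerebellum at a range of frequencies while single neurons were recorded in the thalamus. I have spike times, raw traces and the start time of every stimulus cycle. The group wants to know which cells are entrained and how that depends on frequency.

Thalamic cells driven from the cerebellum often prefer two phases on opposite sides of the cycle. The likely reason is converging input from Purkinje cells that face different ways in the folds. If I simply average phase vectors, equal peaks will give me almost nothing, and even a 2:1 split will leave only a third of the score.

So I need two numbers from the phases θ: PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|. The second treats opposite phases as identical. I will base responsiveness on the higher one, starting with a cautious threshold of 4.2/√N for N spikes and then varying it.

Could I assign each cell one score for the whole sweep? No, because cells change shape, often splitting just where entrainment is strongest. I need both scores and a histogram at every frequency. One narrow peak also raises PLV2, so I will reserve "bimodal" for significant responses where it beats PLV1. After checking the traces for artifact, I will send both tuning curves and the bimodal fraction.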